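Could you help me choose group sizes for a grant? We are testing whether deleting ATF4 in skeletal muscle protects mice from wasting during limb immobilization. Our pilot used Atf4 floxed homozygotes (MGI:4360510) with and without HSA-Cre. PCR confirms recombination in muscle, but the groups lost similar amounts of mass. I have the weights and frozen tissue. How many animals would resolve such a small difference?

More animals probably won't help. This allele is reported to be null without Cre, since its loxP cassette damages the first splice donor, so both groups may lack ATF4. That evidence is narrow and doesn't cover muscle, so check your stock. Sequence the insertion junctions, then blot thapsigargin-treated myoblasts from Cre-negative homozygotes and wild-type littermates. Divide the homozygote signal by the wild-type signal, each corrected for background and loading. If wild types induce well and the ratio is near zero, budget for another validated allele and a fresh pilot.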